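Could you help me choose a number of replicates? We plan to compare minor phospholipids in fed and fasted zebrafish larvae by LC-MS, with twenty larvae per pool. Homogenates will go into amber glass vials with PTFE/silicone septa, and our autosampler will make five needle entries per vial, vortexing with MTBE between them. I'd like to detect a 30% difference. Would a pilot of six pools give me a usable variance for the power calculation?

Before you estimate any variance, look at what happens between those needle entries: solvent is thrown against a surface that has just been holed. A thin protective skin stops protecting where it tears, and the material behind it then becomes an ingredient of the sample.

Your skin is PTFE, and behind it is silicone. In automated plasma extraction, repeated punctures crack the facing and MTBE washes out abundant polysiloxanes, which can suppress ionization. I would expect the same with larvae. Your minor lipids could read low, and if the septa tear unequally, the pilot would overstate the scatter. You might then raise extra fish to compensate for your caps.

Run the pilot with unbacked PTFE discs. With plasma these lower polysiloxane peaks more than a hundredfold, and their failure to reseal is manageable if you add labeled standards first, hold vials near 4°C and process them promptly. Use a conical side-port needle, since a blunt one can core the discs. To confirm the benefit on your instrument, take blanks with each closure through all five entries and every vortex, and compare the series spaced 74.019 Da apart. It should shrink sharply with the discs. Then use six pools extracted that way for your first variance estimate.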